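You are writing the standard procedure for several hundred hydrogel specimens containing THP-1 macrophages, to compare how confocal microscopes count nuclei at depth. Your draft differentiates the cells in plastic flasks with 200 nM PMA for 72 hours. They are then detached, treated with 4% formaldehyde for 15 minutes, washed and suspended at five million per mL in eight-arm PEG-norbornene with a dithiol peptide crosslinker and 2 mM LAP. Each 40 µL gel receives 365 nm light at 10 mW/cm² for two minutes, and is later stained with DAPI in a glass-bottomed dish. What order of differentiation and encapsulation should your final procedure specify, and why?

What I need at the end is a stable population of stainable nuclei spread through the depth of each gel. In the flask, PMA makes the cells adhere and largely stop dividing. Poorly differentiated cells leave with the medium, and some firmly attached ones stay behind at harvest. That selection would matter for macrophage biology, but every microscope here sees the same selected population.

Detachment could alter surface markers and activation, but I am measuring neither. Formaldehyde then kills the cells and preserves their nuclei. The washes remove free fixative that might otherwise react with the peptide, and they also lose some cells. Since I set five million per mL afterwards, that loss costs only yield. Each gel takes 200,000 cells, so three hundred need 60 million, which is manageable in flasks.

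Next the cells sit in liquid precursor, the one stage at which they can change depth. Settling in the tube could make early and late gels differ, and settling in a cast drop could deplete the deepest imaging planes. Thiol-norbornene gels usually set within seconds under this illumination, so the risk lies in waiting beforehand. The full exposure is 1.2 J/cm², and neither that nor the radicals should make a fixed nucleus uncountable. DAPI arrives later, so it escapes bleaching during the cure, and it is small enough to diffuse through a mesh that holds the cells through every rinse.

Would differentiating inside the gel buy me anything? It might change cell shape, but it would also allow division, clustering and death after I had set the density. That would add variation to the very quantity the microscopes are meant to count.

I will keep the drafted order: differentiate in flasks, detach, fix, wash, encapsulate, then stain. I am confident in it because the specimens need only preserved nuclei at a controlled density. To limit the risk of settling, the procedure will specify resuspending just before dispensing and curing each gel promptly.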